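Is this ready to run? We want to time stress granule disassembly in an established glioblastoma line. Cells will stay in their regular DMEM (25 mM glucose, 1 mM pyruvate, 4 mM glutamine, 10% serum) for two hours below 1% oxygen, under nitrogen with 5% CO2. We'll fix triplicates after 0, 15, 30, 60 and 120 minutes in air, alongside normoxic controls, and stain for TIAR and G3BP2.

A drift in pH is the familiar objection to gassing cultures, and your CO2 takes care of it.

The weak point is carrying a feeding recipe unchanged into a stress assay. An additive that is helpful during growth may stop the response from starting, and you can't time recovery from something that never began. In your DMEM that additive is pyruvate, which can block hypoxic granule assembly in glioblastoma cells, although nobody is sure how. You risk a flat curve from time zero.

Add one step: an hour before hypoxia, rinse every well, controls included, into the same DMEM without pyruvate, keeping the serum. Two hours may then be enough for most cells to form granules. Before committing to the whole series, check time zero in your regular medium, the pyruvate-free version and a 1 mM add-back, each with a normoxic partner.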